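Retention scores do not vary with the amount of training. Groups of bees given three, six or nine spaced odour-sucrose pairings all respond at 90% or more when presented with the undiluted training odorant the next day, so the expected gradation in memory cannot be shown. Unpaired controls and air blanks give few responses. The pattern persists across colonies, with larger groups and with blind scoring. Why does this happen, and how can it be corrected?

This is almost certainly a ceiling effect. Three spaced pairings already produce robust long-term memory, and a yes-or-no response to a strong odour cannot reveal further strengthening.

Make the test harder. Keep training unchanged and pilot test dilutions of 1:10, 1:100 and 1:1,000 in mineral oil, choosing one at which about half the three-trial bees respond. Then compare all groups at that dilution, with roughly 40 to 50 bees each, equal feeding and a solvent control. Test each bee once, since unrewarded presentations cause extinction.

If scores remain similar, test at three to four days, or measure resistance to extinction or discrimination from a similar odour. Add a one-trial group too, because memory may really plateau by three pairings.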